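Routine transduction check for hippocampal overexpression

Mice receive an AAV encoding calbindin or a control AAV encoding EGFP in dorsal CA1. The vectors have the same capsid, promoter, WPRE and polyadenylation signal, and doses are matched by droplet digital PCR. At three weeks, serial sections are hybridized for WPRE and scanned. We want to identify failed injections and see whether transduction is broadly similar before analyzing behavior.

1. Check what the control expresses. A vector with no open reading frame tends to give weak, punctate signal even when delivered well, which undermines density comparisons. This control encodes EGFP, so both transcripts are translated and ordinary densitometry is appropriate.
2. Stain both groups together and scan with identical, unsaturated settings, so that processing does not create a difference.
3. Outline CA1 at matched levels, measure mean optical density, and subtract the value from uninjected tissue to remove background.
4. Average the sections for each mouse, because the animal is the experimental unit. Compare groups and report the difference with its confidence interval.
5. Apply the same predefined criteria for placement and minimum signal to both groups. Both should show filled cells, so there is no reason to make allowance for a faint control.
6. Follow up weak or misplaced labeling by reviewing the needle track, staining run and vector stock, since here it may well indicate a technical failure. If placement and density are similar, proceed to the behavioral analysis.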